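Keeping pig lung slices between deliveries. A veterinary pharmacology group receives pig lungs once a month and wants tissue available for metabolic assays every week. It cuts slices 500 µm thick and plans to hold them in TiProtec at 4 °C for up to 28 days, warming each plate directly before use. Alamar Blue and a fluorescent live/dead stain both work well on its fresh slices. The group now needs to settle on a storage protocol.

Most people would begin with the complete solution, stain a few slices after a month, and approve the protocol if most cells looked alive. That test can pass tissue with very little metabolism left.

In human lung slices rewarmed in their storage solution, TiProtec's iron chelators make little metabolic difference at two weeks. However, they leave activity roughly twofold lower at three weeks and fivefold lower at four, while staining looks much the same. They may deprive cells of needed iron, although the cause is unproven. Human slices destined for such long storage should therefore go without them.

The human evidence is thin and may not transfer to pigs. Treat chelator-free solution as the leading candidate, and let function decide.

1. Culture new slices overnight, then measure each animal's fresh Alamar Blue signal on 4 mm punches.
2. Randomly divide punches from the same slice between TiProtec without chelators and TiProtec with freshly added 100 µM deferoxamine and 20 µM LK 614.
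3. Refrigerate each in 500 µL containing 1% penicillin/streptomycin, leaving the liquid unchanged. Prepare separate plates for days 14, 21 and 28.
4. At each time, warm a plate for three hours at 37 °C with the storage solution still in place.
5. Transfer three punches per condition to warm, phenol-red-free DMEM/F-12 for a two-hour Alamar Blue assay, alongside blanks.
6. For each animal, calculate percent activity as 100 × (stored − blank) / (fresh − blank). Adopt the formulation that performs better across animals at the duration required.

The late time points matter most, because a pilot stopped at two weeks could make the solutions appear interchangeable. Schedule demanding experiments in the first fortnight regardless, since even chelator-free human tissue loses about half its activity in a month.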